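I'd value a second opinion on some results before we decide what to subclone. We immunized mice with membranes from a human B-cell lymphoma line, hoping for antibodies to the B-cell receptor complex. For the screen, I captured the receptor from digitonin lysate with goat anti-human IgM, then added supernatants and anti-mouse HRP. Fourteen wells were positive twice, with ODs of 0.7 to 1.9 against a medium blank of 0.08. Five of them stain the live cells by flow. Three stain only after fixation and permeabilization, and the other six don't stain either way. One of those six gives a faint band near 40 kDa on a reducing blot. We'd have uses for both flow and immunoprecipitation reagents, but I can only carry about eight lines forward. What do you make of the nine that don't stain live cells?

Some of the nine, especially the six nonstainers, may be positive simply because they secrete IgM. Depending on the lot, anti-human IgM can capture mouse IgM directly, even after adsorption on mouse Ig. A general anti-mouse conjugate then detects it whatever its specificity, while medium stays blank.

Other possibilities:

- The three that need permeabilization may recognize the CD79a or CD79b cytoplasmic tails, immature IgM or an associated chaperone, though sticky IgMs also stain this way.
- The 40 kDa band fits CD79a or CD79b, but also actin. A downward shift after PNGase F would support CD79.
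- The other five may bind the goat antibody or blocker, or recognize epitopes exposed by detergent and lost on fixation.

First, freeze and isotype all fourteen. Then repeat the ELISA with capture antibody plus lysate, capture antibody alone, and normal goat IgG plus lysate, including irrelevant mouse IgM and IgG controls. Irrelevant IgM signal on capture antibody alone, but not normal goat IgG, indicates cross-capture. Drop IgG clones that bind the control coats comparably, and check staining on a non-B line such as Jurkat.

In parallel, detect with protein G-HRP, which ignores IgM but may miss weak IgG hits. Use F(ab')2 capture, since protein G binds intact goat IgG. Genuine IgM binders would be cross-captured too, so judge IgMs on cells or directly coated antigen.

Immunoprecipitate with the survivors from digitonin and Triton X-100 lysates, and blot for mu, CD79a and CD79b. Digitonin preserves the complex, while Triton largely separates IgM from CD79, showing which part each antibody binds.

Provisionally, I'd subclone the best four live-cell stainers and up to four lysate-dependent IgGs, favoring the intracellular stainers and the 40 kDa clone if they qualify. Fill any gaps with the fifth surface stainer or a nonstainer that precipitates well.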